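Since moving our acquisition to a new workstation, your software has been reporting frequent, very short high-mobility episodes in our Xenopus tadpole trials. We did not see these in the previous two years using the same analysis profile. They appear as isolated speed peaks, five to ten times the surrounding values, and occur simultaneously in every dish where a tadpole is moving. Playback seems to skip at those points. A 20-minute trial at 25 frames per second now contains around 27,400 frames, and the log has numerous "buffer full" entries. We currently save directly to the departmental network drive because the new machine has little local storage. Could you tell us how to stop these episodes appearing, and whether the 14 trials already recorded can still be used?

These episodes are almost certainly caused by dropped frames, most likely because the network drive cannot keep up. Each trial should contain 30,000 frames, so about 9% are missing. Movement across each gap is treated as occurring in one frame, producing simultaneous peaks in all moving tadpoles.

Please record to a local SSD, adding an internal or USB 3 drive if necessary, and copy files to the network afterwards. Run a full 20-minute test and check for about 30,000 frames and no "buffer full" entries. If losses persist, exclude the recording folder from antivirus scanning and syncing, then check the camera connection and compression load.

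The 14 trials are probably usable, depending on your measures. Work on copies and look for original capture timestamps, which will jump at each gap. If these exist, recalculate speed from actual elapsed time and mark the gaps as missing. Otherwise, locate gaps using the log and simultaneous peaks, and exclude those steps. Smoothing alone would only spread the false movement.

Mean speed and percentage of time mobile should be recoverable from the intact stretches, provided losses are similar across treatment groups. Total distance, bout counts, durations and latencies are less reliable, so repeat the trials if those are your main outcomes, particularly if timestamps are unavailable.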